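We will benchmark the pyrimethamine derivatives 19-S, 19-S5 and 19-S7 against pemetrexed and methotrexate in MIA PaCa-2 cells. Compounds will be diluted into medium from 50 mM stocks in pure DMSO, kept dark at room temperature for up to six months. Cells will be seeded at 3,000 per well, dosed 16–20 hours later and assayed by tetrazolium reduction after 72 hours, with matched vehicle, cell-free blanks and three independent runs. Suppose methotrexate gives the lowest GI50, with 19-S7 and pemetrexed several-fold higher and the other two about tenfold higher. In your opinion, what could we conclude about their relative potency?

The ranking rests on gaps of roughly threefold to tenfold, so any artefact must be about that large to overturn it.

Stock condition is the first candidate. DMSO absorbs water, and six months at room temperature allows some precipitation or degradation. However, creating a threefold gap requires losing about two thirds of a compound, and a tenfold gap requires losing 90%. Pyrimethamine-type diaminopyrimidines are generally robust, and darkness protects methotrexate, whose loss would only understate its lead. Pemetrexed is more prone to oxidation, and its disodium salt dissolves poorly in DMSO, so that stock should be seen to be fully dissolved. A plausible loss of 10–20% would leave the tiers intact. Even a 50 µM dose carries only 0.1% DMSO, which the vehicle control covers.

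The second candidate is saturation of growth. Assuming a 96-well plate and a doubling time of roughly a day, 3,000 cells become about 25,000–40,000. Controls may approach confluence and slightly compress the signal, but all compounds share those controls. The roughly three doublings also give antifolates time to act during S phase. Arrested cells can enlarge and keep reducing tetrazolium, which raises the curve floors, but is unlikely to create a tenfold separation among drugs acting on the same pathway.

Drug depletion is smaller still. An illustrative 20 nM in 100 µL supplies 2 pmol, whereas 10,000 cells of about 2 pL each, accumulating drug to several micromolar, hold roughly 0.1 pmol.

The results therefore support the straightforward ranking. Methotrexate is the most potent, 19-S7 is the best derivative and comparable to pemetrexed, and 19-S and 19-S5 are about tenfold weaker than methotrexate, with no order established within either pair. This describes 72-hour growth inhibition in MIA PaCa-2 cells in this medium. It does not rank enzyme affinity, because uptake, polyglutamation and the supply of folate and thymidine all contribute to cellular potency.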